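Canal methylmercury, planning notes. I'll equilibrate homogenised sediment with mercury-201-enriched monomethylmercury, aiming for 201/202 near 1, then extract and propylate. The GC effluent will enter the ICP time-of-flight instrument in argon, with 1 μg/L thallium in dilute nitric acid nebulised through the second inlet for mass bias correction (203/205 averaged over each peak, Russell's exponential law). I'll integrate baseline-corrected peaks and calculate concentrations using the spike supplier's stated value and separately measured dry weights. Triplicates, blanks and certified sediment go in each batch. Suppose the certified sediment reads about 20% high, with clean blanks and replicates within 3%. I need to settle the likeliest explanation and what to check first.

Your tight replicates and clean blanks point to a shared systematic error. Losses during extraction or propylation should cancel after equilibration, and incomplete extraction of unequilibrated native methylmercury would usually make you read low.

You might suspect thallium, since it is a different element arriving as a wet aerosol. However, natural 201/202 is about 0.44, so at a blend ratio near 1, a 1% ratio error gives roughly a 1.8% concentration error. You would need a ratio about 9–10% too low. The entire mass bias between these adjacent masses is typically around 1% or less, and the mismatch between thallium and mercury in the same plasma is smaller still. That cannot explain your result.

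The spike concentration, by contrast, enters the answer proportionally, and you are taking it on trust. Dilute methylmercury can demethylate in light or storage, adsorb to its container, or be misdiluted. If the solution holds about 83% of the stated methylmercury, every result will be 20% high, with excellent precision and clean blanks.

Extraction and derivatisation can also create methylmercury from the sediment's inorganic mercury, which reagent blanks would miss. If methylmercury is 1% of the total, you would need about 0.2% conversion, which is high for a mild extraction. If it is below 0.1%, less than 0.02% would suffice, so this is a serious alternative for a heavily contaminated reference material.

The likeliest explanation is a spike weaker than its stated value. Check it first by reverse isotope dilution against a fresh, independent natural methylmercury standard, using the GC method because total mercury analysis would miss demethylation. While doing that calculation, confirm the dry-mass basis and whether values are expressed as mercury or methylmercury. If the spike is low, recalculate the canal results too. If it is correct, add enriched inorganic mercury-199 to the reference sediment and look for labelled methylmercury.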